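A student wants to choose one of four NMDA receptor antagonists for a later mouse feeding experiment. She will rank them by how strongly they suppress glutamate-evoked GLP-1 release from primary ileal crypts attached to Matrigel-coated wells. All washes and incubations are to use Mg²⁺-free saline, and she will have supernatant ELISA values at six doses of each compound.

**1. What could spoil the ranking?**

Established crypts can detach rapidly in this saline. Wells that lose more cells during washing may yield less GLP-1, making a weak antagonist look potent.

**2. Why would they detach, and does the reason alter her plan?**

Integrins probably lose their Mg²⁺-dependent hold on the matrix, but that has not been established. Cold washes softening the coat, or bicarbonate buffer turning alkaline, could be responsible instead. Handling faults need a different remedy, so she must separate them from Mg²⁺ dependence. She need not prove integrin involvement.

**3. What should she do before dosing?**

She should put spare wells through the complete procedure at 0 and 1.2 mM Mg²⁺, matching temperature, pH and handling, and leave controls in warm medium. Counting fixed fields before and afterwards tests Mg²⁺ dependence only. If both groups hold, she confirms viability and secretion and proceeds. If both lose more than controls, she corrects handling and repeats. If only the Mg²⁺-free group lifts, she tries the lowest tolerated concentration. Should residual block leave too little response, she ranks the compounds in GLUTag cells, which tolerate Mg²⁺ omission.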